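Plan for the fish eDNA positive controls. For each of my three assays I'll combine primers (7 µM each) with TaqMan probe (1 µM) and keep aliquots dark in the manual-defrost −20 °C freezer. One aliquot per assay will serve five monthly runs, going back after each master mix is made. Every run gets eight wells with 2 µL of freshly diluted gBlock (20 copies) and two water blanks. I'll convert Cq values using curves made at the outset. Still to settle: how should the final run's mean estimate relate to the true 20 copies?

My first thought is whether five thaws could wear out the primer–probe mix. Short oligonucleotides at micromolar concentrations tolerate that easily, darkness protects the fluorophore, and a manual-defrost freezer avoids repeated warming. To halve my estimate, damage would have to delay Cq by a whole cycle. With primers and probe in vast excess over template, losing a few percent wouldn't come close.

I also wonder about relying on curves made months earlier. A run-to-run shift of 0.3 cycles would move the estimate by roughly 20%, which is plausible, but it has no particular direction if I keep the reagents and threshold settings consistent. Diluting the gBlock freshly from a sound stock avoids the losses I might get by storing it at ten copies per microlitre.

For scale, Poisson sampling gives each well a standard deviation of about 4.5 copies, so my eight-well mean has a standard error of about 1.6 before pipetting and calibration add their share.

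I therefore expect the final run's mean to be close to the true 20 copies, roughly 15 to 25, and comparable to the earlier runs, with no meaningful decline from refreezing. I can keep the plan as it is.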